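**When a long treatment underperforms**

A laboratory social stress test is used to provoke, among other things, repetitive negative thinking. Given again weeks later, it can fail to do so, although heart rate still climbs. Lost novelty, or relief after anticipation, may be responsible.

Cold and short days are used to halt egg development in newly emerged fruit flies. Arrest is deepest at around three weeks, after which yolk reappears with no warming, probably because the arrest loses its hold.

Both treatments remain visibly in place while the desired effect slips away.

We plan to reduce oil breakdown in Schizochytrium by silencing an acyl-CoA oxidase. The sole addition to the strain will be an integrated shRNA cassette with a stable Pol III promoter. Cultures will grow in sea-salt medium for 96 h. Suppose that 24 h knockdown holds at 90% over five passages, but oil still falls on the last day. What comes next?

Promoter stability tells us no more about late silencing than the incubator's thermometer tells us about yolk, or pulse about thoughts. The passage checks compare only young cultures. We could therefore overrate last-day repression and wrongly blame another pathway.

Schizochytrium's shRNA knockdown weakens within a run, possibly because the host cannot amplify it with an RNA-dependent RNA polymerase (RdRP). The direction is better established than the size.

1. Pencil in 70–75% at 96 h, based on the gain of about 20% from adding an RdRP.
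2. Measure target mRNA at 24, 60 and 96 h in three independent transformants and the parent.
3. If repression drops, compare the construct with and without fission yeast RdRP throughout the run.
4. Choose between them on late knockdown and oil retained.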